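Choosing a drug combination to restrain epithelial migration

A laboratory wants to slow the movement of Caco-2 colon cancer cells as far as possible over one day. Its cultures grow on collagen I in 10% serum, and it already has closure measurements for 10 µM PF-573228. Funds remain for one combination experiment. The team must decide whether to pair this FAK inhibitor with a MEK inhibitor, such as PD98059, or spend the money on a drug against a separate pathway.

The choice depends on what ERK does under FAK inhibition. A pathway diagram makes MEK blockade look redundant, since ERK lies downstream of FAK. In Caco-2 cells, however, PF-573228 can raise phospho-ERK within an hour and leave it around twice baseline at 24 hours, even while FAK phosphorylation and closure fall. In some other systems, FAK inhibitors lower phospho-ERK or leave it unchanged. Closure cannot distinguish these cases, so measure the response first.

1. Match the migration assay's dose, serum, matrix, confluence and exposure schedule. Prepare vehicle, FAK inhibitor and MEK inhibitor groups.
2. Harvest at about 1 hour and at 24 hours, with vehicle controls for each time. Set replicate numbers from a pilot, allowing for noisier late ERK readings.
3. Blot phospho-ERK, total ERK, FAK-pY397 and total FAK in every group. MEK inhibition can itself increase FAK phosphorylation.
4. Compute fold change as treated phospho/total divided by vehicle phospho/total, and apply two-sided tests.
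5. Assess the FAK inhibitor by pY397. High phospho-ERK is no evidence that it failed.
6. Where a response changes direction, add intermediate times and compare closure over those intervals. PD98059 may suppress ERK initially yet leave it above baseline by the next day.
7. Before calling any rise feedback, run a dose series and try an unrelated inhibitor or knockdown. A rise that persists supports an on-target effect. Off-target activity remains possible at 10 µM.

If pY397 falls while phospho-ERK holds or rises, MEK blockade cannot be dismissed as redundant, and the combination is a reasonable candidate. Whether it slows migration further still needs testing, with blots to show how long ERK stays suppressed. If the FAK inhibitor alone strongly suppresses ERK at both times, the case for trying a separate pathway is stronger.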